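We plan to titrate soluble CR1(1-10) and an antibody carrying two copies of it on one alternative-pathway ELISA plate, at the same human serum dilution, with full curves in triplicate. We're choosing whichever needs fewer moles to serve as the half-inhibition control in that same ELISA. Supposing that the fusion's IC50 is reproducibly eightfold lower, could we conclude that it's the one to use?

Best answer: You're comparing a linked pair with a single unit, and pairs can gain disproportionately by gripping adjacent targets. Such CR1 fusions are about 6 to 12 times as potent as the monomer in the alternative pathway, probably through bivalent C3b binding, with no similar synergy in the classical pathway. That misleads people who predict potency from domain number or transfer a ratio between pathways.

Your decision involves neither step. You'll measure the required dose in the very assay where you'll use it, so any benefit from pairing is already included, and its explanation can't change which protein wins.

So yes, choose the fusion. Read its IC50 from the fitted curve and use that concentration in your control wells, at the same serum dilution.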